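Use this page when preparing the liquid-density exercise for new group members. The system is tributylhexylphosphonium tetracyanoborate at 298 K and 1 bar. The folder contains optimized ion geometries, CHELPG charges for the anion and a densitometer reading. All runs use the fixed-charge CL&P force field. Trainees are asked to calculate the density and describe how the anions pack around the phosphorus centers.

CHELPG charges on tetracyanoborate become a concern when Drude polarization is added, because the anions can then aggregate and diffuse far too slowly. That is when atomic dipole moment corrected Hirshfeld charges are called for. This exercise has no induced dipoles, so the supplied charges are appropriate.

1. Average the CHELPG values over equivalent atoms and confirm a total of −1. The four arms of the anion should behave identically.
2. Retain the normal CL&P Lennard-Jones parameters. There is no explicit induction to compensate for.
3. Pack equal numbers of cations and anions, then minimize the energy to remove overlaps.
4. Equilibrate at the stated temperature and pressure until the volume stops drifting, because viscous liquids forget their starting arrangement slowly.
5. Divide the total mass by the mean volume and compare the result with the densitometer reading. Use block averages for the uncertainty, since successive frames are correlated.
6. Calculate the phosphorus–boron radial distribution function and count the anions within its first minimum. This gives the coordination number needed to describe the packing.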